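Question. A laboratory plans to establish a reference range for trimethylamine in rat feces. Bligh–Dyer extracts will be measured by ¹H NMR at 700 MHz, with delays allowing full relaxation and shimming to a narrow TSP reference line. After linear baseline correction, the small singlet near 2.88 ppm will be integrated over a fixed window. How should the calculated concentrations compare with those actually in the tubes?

Model answer. Saturation is the usual worry in quantitative NMR, but full relaxation excludes it here. The weak point is that a small signal is identified solely by where it is detected, in a mixture of largely unknown composition. Whatever else responds in that place is added to the target. Protein spectroscopists meet this when extra emission, probably from ionized tyrosine, is credited to tryptophan and makes a buried residue seem exposed.

Here the integral contains the singlet's area plus the mean background height multiplied by the window width. If background supplies a fifth of the total, the result is 25% too high. The range is therefore liable to be shifted upward, and differences in background may pass for variation among rats. The actual size of the error cannot be predicted.

Bligh–Dyer fecal extracts can carry broad, sample-dependent signal across 1–5 ppm, probably from macromolecules, despite sharp lines and linear correction. The laboratory should remove it before quoting concentrations, preferably by using ultrafiltered fecal water throughout. It should rinse 3 kDa filters ten times and spin samples at 14,000 × g for 30 minutes at 4 °C. If extracts must be used, it should subtract a running local minimum, starting with 175 Hz on either side and choosing the width that best reproduces the baselines of matched ultrafiltered aliquots.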